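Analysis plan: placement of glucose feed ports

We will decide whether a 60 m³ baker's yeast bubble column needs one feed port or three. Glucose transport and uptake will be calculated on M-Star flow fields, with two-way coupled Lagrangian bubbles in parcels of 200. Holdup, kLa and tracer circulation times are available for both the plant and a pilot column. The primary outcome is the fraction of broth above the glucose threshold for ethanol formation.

Glucose gradients depend on circulation, so bubble forcing will be settled before ports are compared. M-Star has by default scaled the force of N grouped bubbles as N^n with n = 0.5. At N = 200, this could remove over half the velocity and make extra ports seem necessary. Agreement in kLa will not count as flow validation, since longer bubble retention masks the error.

We will set this third-law coupling exponent to 1 and select the smallest affordable parcel. In the pilot geometry, where this should reproduce individual-bubble velocities, time-averaged velocity, holdup and kLa will each be checked against N = 1.

Plant runs will be screened for surface instability and local gas fractions above one. Should full coupling fail, we will try n = 0.9, report the transmitted force fraction N^(n−1), and fit mean velocities from several parcel sizes to U = U₁N^β. The extrapolated individual-bubble velocity, U₁, will be treated as approximate.

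Feed layouts will be compared only once the chosen N and n reproduce measured circulation and holdup.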